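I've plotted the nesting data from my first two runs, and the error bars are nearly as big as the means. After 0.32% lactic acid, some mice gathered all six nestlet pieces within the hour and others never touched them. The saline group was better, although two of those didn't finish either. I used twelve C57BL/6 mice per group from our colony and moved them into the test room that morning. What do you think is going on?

My best bet is that the mice hadn't settled. Two saline animals failing to finish suggests an unreliable baseline, and a same-day move can disrupt nesting. House them singly in the test room for at least two to three days, test in the home cage without changing bedding, and give two or three practice sessions with saline injections at the same time of day. Set an entry criterion beforehand, such as clearing four of the five possible zones.

Next, 0.32% may be borderline for your colony, with some mice recovering in time to finish. Pilot 0.32% against 0.56% at 10 mL/kg, freshly diluted, if your protocol allows. Missed intraperitoneal injections can also produce apparently unaffected mice, so use one practiced injector and log any leakage.

To separate these, first replot your data by sex, run and injector. Then score the next run every ten minutes for 100 minutes, noting early stretching. Erratic saline nesting points to acclimation, stretching followed by late nesting points to recovery, and no stretching with immediate nesting suggests a missed injection or weak dose. Overhead photographs make blind scoring easy.

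If the split persists, give each mouse both saline and acid, counterbalanced a week apart, and analyze area under the time course. Plot individual animals too, since means describe all-or-none scores poorly.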